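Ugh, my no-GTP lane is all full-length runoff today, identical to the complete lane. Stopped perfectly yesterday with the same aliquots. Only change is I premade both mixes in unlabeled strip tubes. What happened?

Most likely both lanes got the complete mix, since an unlabeled strip is easy to turn around or sample twice. A simple swap would have put the halted band in the other lane, so either you drew complete mix twice or GTP got into both tubes. These are the possibilities, likeliest first.

1. You used the same mix twice, added GTP to both, or loaded the complete reaction twice. Label the tubes, mark one end of the strip, and load in a written order.
2. GTP carried over on a tip or splashed when you opened the strip caps. Even a little can allow readthrough, though traces usually leave some halted band. Use separate tubes and fresh tips, and spin before opening.
3. A shared aliquot picked up GTP during today's setup. This is least likely, and only worth pursuing if the repeat fails.

Toss the premixes and repeat the pair with the same aliquots. Make one master mix without GTP, split it into two labeled tubes, and cap the no-GTP tube before you open the GTP stock. If the halt returns, carry on. If you still get runoff, replace the other three NTP aliquots, the water and the working buffer together, which is quicker than hunting down the contaminated one.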